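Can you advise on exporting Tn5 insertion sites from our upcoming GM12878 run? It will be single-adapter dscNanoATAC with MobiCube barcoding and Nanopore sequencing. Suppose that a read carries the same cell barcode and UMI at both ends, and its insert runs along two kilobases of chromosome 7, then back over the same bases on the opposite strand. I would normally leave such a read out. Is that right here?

Yes. Shared UMIs are expected with this protocol, and dropping reads for that reason alone wastes good fragments whose inserts align once. Your insert aligns twice, as a sequence followed by its reverse complement. However it formed, the read shows one original end twice, so its outer ends cannot mark two Tn5 insertions.

Inspect primary and supplementary alignments together, and flag reads that retrace one interval in the opposite direction. Exclude those reads before exporting insertion sites, just as you normally would.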